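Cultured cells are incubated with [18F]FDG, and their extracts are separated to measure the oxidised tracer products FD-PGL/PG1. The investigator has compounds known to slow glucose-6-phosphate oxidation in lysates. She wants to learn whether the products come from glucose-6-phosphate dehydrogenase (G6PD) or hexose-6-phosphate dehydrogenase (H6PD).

**1. Why is the customary test, inhibiting G6PD and looking for less product, unreliable?**

It assumes that inhibition carries over from natural substrate to tracer. Yet DHEA and G6PDi-1 can elevate FD-PGL/PG1 and uptake even when the product depends on G6PD. Substrate-specific drug action, greater supply or slower removal could be responsible.

**2. What should she do instead?**

She should test each inhibitor against vehicle in lysates, using FDG-6-phosphate and glucose-6-phosphate separately. Above all, she should knock down each enzyme on its own, immunoblot both at approximately 72 hours, and label intact cells for an hour at 1 g/L glucose. The product fraction is the combined lactone and acid area over all peak areas. That fraction times uptake per cell estimates the amount.

**3. Which outcome identifies the enzyme?**

A decrease after its knockdown does. The provisional expectation is a substantial decrease for G6PD and almost none for H6PD. Evidence is scant and differs among laboratories, so repeat both knockdowns in any model you use.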